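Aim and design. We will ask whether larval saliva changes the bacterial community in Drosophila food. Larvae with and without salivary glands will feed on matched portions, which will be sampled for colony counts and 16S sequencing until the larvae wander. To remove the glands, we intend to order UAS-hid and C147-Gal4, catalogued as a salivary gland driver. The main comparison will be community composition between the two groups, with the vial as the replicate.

Stock choice. C147-Gal4 with UAS-hid yields no surviving larvae, so it cannot supply a glandless feeding group. AB1-, T155- and 34B-Gal4 fail likewise. We will instead order the third-chromosome, GawB-derived hsp70-Gal4, which without heat shock gives larvae that lack detectable glands and can pupariate.

Qualification. We will cross it to UAS-hid with UAS-GFP.nls, and to UAS-GFP.nls alone. About 50 hatchlings per cross will be reared unheated at 25°C on fresh, moist yeast paste. We will examine a few siblings at every instar and count puparia. Specificity will be scored in the reporter-only cross, as hid can remove cells that express Gal4 elsewhere. The hid cross will show when the glands disappear and how many animals survive.

Diet. Yeast paste supports these larvae, though plainer food might also serve. Added yeast can affect the community, so both groups will receive identical portions, and any other diet will get its own pilot.

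We will sequence vials with matched numbers of living larvae, starting from the stage at which gland loss is confirmed, once the driver passes all three checks.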